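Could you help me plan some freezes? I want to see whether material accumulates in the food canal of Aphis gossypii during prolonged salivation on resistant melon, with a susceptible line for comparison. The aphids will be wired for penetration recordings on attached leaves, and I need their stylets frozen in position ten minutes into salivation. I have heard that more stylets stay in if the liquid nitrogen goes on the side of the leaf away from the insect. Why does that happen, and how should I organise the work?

The cause has not been settled. That advantage is indeed reported for wired aphids on melon, and a direct stream is said to tend to sweep the insect away with its stylets. That might be the explanation, but it is also possible that freezing the leaf first grips the stylets. You would do the same thing in either case.

This procedure works, although a better one may exist. It has given usable material from both resistant and susceptible melon, at least for one line of each.

1. Before you record, strap the leaf to a holder that supports the aphid's wire too. Ahead of the freeze, rotate it until the feeding aphid is on the underside.
2. Keep the liquid nitrogen under vacuum for several minutes, until it solidifies.
3. As your ten-minute mark arrives, release the vacuum. The nitrogen liquefies again, and you should pour it over the top of the leaf within about 15 seconds.
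4. Heap powdered dry ice on the leaf so that it cannot thaw, and cut it off.
5. Save it even if the aphid has vanished. By the available accounts, the body tends to snap off even when the stylets remain.
6. Freeze-substitute in 95% ethanol for two days or more at −78.5 °C, then a day or more at −20 °C, and warm slowly to room temperature.
7. Keeping the leaf in 95% ethanol, search the feeding side under a stereomicroscope with transmitted light.

Every lost stylet bundle is a food canal you cannot examine, and the quoted success rate is only about one freeze in two or three even with this approach. For six canals per line, set up at least 12 to 18 freezes per line, add a reserve for dissection, and pour every one on the face away from the aphid.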